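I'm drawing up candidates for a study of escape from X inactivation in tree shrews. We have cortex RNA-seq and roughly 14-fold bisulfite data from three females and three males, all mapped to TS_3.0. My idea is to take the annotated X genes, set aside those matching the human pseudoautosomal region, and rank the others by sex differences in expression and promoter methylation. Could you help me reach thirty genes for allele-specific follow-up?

Taking the annotated X and borrowing human boundaries is customary, but it assumes females carry every gene on the list. TS_3.0 has no listed Y, and its X from about 4.54 to 6.14 Mb is absent from females, probably being misassembled Y. Genes expressed there would masquerade as male-biased X genes.

Use your bisulfite read depth, rather than methylation fractions, to establish linkage first. Go back to the alignments so that sites uncovered in one sex are retained. Compute windowed depth, express it relative to each animal's autosomes, and take the female-to-male ratio. Values around two support X-specific sequence, and values around one fit pseudoautosomal or autosomal sequence.

For candidate Y, try a cutoff of about 0.3, which comes from ordinary sequencing of scaffolds, and confirm windows below it by male-specific PCR. Some Y sequence will lie above it, so passing is no proof of X linkage.

Exclude misplaced blocks from your candidates and autosomal controls, looking also at the first 3.1 Mb of chromosome 26, which appears male-only as well. Then rank the genes in windows near two and take your thirty from those.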